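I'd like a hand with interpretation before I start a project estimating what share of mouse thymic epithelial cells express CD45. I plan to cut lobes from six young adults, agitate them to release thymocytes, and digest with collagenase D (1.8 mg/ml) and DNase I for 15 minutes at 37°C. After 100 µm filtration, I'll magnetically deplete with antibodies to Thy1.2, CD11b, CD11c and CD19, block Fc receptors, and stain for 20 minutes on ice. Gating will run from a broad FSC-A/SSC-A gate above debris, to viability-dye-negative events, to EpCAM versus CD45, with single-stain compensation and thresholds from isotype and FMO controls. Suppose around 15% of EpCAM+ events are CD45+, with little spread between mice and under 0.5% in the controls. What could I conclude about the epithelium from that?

I start with what an event is here. The gating goes from broad scatter to viability to markers, with no singlet step, so anything passing the laser together counts as one cell. Thymic epithelial cells are vastly outnumbered by CD45-bright thymocytes and are built to hold them. Cortical cells in particular wrap around them, including in nurse cell complexes. A 15-minute collagenase digest is unlikely to separate them all, and a 100 µm filter passes such clusters easily.

Would depletion rescue this? It should remove most free thymocytes and some conjugates, but thymocytes tucked into epithelial folds can be shielded from beads while still accessible to antibody. Only about one epithelial event in seven needs a passenger to produce the whole result, which seems entirely plausible. Removing conjugates also selectively loses epithelium, altering the denominator.

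I also wonder about acquired protein. Epithelial cells could retain CD45-bearing membrane fragments, and leukocytes can acquire EpCAM. That is probably a smaller contribution, but it would survive singlet gating. Isotype and FMO controls detect neither problem, because the antibodies are binding real antigen. Tight agreement between mice would be expected from a consistent preparation artefact too.

So I could conclude only that about 15% of recovered EpCAM+ events carry CD45. My likeliest reading is epithelial cells with associated thymocytes, and I would not report it as the share of epithelium expressing CD45. Before starting, I would add more thorough digestion, EDTA, pulse-width and height-versus-area gates, a DNA stain, and Thy1, CD4 and CD8 staining. I would then image the double positives for a single nucleus, keratin and their own CD45 rim. Co-digesting CD45.1 and CD45.2 thymi would reveal association during preparation, while Ptprc RNA in verified single epithelial cells would support real expression. I expect most of the 15% to disappear under those checks.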